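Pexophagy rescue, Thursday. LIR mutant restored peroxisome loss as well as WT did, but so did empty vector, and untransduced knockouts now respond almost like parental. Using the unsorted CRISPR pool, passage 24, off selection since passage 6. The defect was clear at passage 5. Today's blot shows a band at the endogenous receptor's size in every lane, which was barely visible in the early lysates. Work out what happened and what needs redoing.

My knockout pool has most likely been overtaken by cells that still express the receptor. The faint early band suggests that unedited cells or functional in-frame alleles were there from the start, and they have had 18 passages off selection to expand. That explains both the returning band and the near-parental response. Since untransduced cells show both, neither the vector nor transduction is responsible. Thursday's experiment says nothing about the LIR mutant, because there was no defect left to rescue.

To confirm, I'll blot early, current and parental lysates together, then sequence the target site in early and late cells and analyze it with ICE or TIDE. More wild-type or in-frame alleles would support outgrowth. Purely wild-type sequence would also raise the possibility of a parental mix-up. Either way, I'll retire this culture. Reselecting is unlikely to help, because drug resistance does not guarantee a knockout.

Next I'll thaw the earliest vial, sort single cells promptly, and keep two or three clones with frameshifts in all alleles, no detectable protein and a clear pexophagy defect. That should take about four to six weeks. If there is no early vial, or the cells clone poorly, I'll re-edit with Cas9 RNPs and two guides, then use the validated pool immediately. I'll bank stocks early and stay within about ten passages of thawing.

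The whole rescue needs repeating with parental, untransduced knockout, empty vector, WT and LIR mutant, at matched, near-endogenous expression in three independent runs. The constructs must be guide-resistant if Cas9 is still present, and a tag would separate them from the endogenous band. I'll only interpret the mutant if empty vector stays defective and WT rescues.

I also need to review everything done with this pool since passage 5, blot any saved lysates to date the drift, and repeat experiments where knockout status cannot be confirmed.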